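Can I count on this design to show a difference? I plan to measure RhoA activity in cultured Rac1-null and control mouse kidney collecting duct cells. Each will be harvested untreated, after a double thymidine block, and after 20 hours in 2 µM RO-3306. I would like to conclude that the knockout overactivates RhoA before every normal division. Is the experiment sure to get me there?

Expect the difference, but draw a narrower conclusion. In these cells, the knockout has more active RhoA than controls after RO-3306 arrest in G2. Untreated and G1/S cultures look normal, which is why an ordinary harvest alone misleads.

Whether the rise precedes an undisturbed division is unproven. The drug may expose a signal that other phases normally dilute, or it may create one by holding mutants nearer prophase, when RhoA activity climbs anyway.

Keep your RO-3306 dose and duration, and use 2 mM thymidine for two 18-hour blocks with 9 hours between them. Compare genotypes within each condition. Above all, lyse as soon as the G2 block ends, since knockouts reach mitosis about 15 minutes after release and controls can need an hour. Confirm in parallel wells that DNA content and cyclin B1 match and that the knockout has no extra phospho-histone H3.

Run your design, report the result as applying to arrested cells, and use a RhoA biosensor with a cell cycle marker, without drug, to address normal divisions.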